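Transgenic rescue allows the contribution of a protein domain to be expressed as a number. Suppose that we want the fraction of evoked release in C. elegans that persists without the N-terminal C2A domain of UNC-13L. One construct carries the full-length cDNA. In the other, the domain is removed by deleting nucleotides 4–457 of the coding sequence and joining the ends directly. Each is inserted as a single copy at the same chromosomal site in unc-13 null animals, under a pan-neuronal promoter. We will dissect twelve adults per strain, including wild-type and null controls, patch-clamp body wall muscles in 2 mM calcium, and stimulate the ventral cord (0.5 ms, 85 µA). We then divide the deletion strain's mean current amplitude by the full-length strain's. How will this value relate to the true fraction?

The ratio measures the domain's contribution only if the two strains make comparable amounts of proteins that differ solely in C2A. A shared promoter, insertion site and copy number should match transcription, and shared recording conditions remove many other differences. None of these ensures that the deletion transcript encodes the intended protein.

Removing nucleotides 4 through 457 inclusive removes 457 − 4 + 1 = 454 nucleotides, which is 151 codons plus one base. The ATG is therefore joined to nucleotide 458, the second base of codon 153, and translation continues out of frame until a premature stop. The product is a short, unrelated peptide lacking the C1, C2B, MUN and C2C domains as well as C2A. The transcript is also likely to undergo nonsense-mediated decay. This defect affects only the numerator and cannot cancel.

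Initiation at a downstream methionine in the original frame could yield some shortened UNC-13. To save the comparison, however, it would have to start near the intended junction and give approximately full expression despite the intact upstream ATG. That is unlikely, and any partial rescue would reflect an unknown amount of an undefined protein.

The measured value will therefore probably be near zero, at about the null-to-full-length ratio, and will substantially underestimate the true fraction, since a protein lacking only C2A would retain the core priming machinery. The deletion animals should remain severely paralyzed, and their resemblance to the null controls would falsely suggest that C2A is essential for release. The construct should be rebuilt with an in-frame deletion, such as nucleotides 4–456, which removes residues 2–152. Its junction should be sequenced and its protein level compared with that of the full-length strain before the amplitude ratio is interpreted.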